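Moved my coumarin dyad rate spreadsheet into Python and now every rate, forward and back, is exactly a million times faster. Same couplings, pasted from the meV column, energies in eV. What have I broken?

Your couplings are almost certainly in meV but being treated as eV. The rate depends on the coupling squared, so that factor of 1,000 becomes exactly a million in both directions. The spreadsheet probably did the conversion inside a formula or in another column.

Divide the couplings by 1,000 once, as you load them, and put the units in the variable names, as in V_eV = V_meV / 1000. Then compare one forward and one back rate with the spreadsheet, which should match to rounding.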